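Choosing doses for BODIPY-TR cadaverine displacement by surfactant-like compounds

When monocationic α-hydrazido acid amphiphiles displace BODIPY-TR cadaverine from E. coli lipopolysaccharide (LPS), fluorescence rises up to about their minimum inhibitory concentration (MIC) against E. coli, then falls. Dosing high to reach a plateau can therefore understate binding. Close analogues differ enough to distort a ranking: the response may drop very strongly at twice the MIC, or lose only about a quarter at three times the MIC. The fall can appear at half the critical micelle concentration measured in phosphate-buffered saline (PBS) without LPS, so staying below that value is not enough. Low doses are readable: a quarter of the MIC already gives about 40% of the colistin response.

One possible explanation, which hasn't been shown, is that released probe quenches itself in mixed amphiphile–LPS micelles. The complexes might instead precipitate with the probe, or the compound might quench it directly. An LPS-free control would catch direct quenching but could miss the other two.

A workable setup uses LPS (20 µg/mL) and probe (4 µg/mL) solutions in PBS with 1 mM EDTA, mixed into 50 mM Tris, pH 7.4. At 37 °C, stir for 2 hours, add compound, and stir for another 30 minutes. Read at 580 nm excitation and 620 nm emission. Calculate the response as 100 × (F − F0)/(Fref − F0), where F is the sample, F0 is LPS plus probe, and Fref is LPS plus probe with 60 µg/mL colistin. Colistin sets the scale but cannot validate another compound's dose range.

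The fall is known for two related amphiphiles with MICs of 4–8 µg/mL, under one set of conditions. Whether it extends to other monoamines, polycationic compounds or other LPS preparations isn't established, so the MIC is only a starting guide.

Titrate your compound from one eighth to four times its MIC, with and without LPS. If the LPS curve rises or plateaus and the LPS-free signal stays flat, use that whole range. If it falls only with LPS, work below the peak. If it also falls without LPS, use lower doses or another binding assay.

If you can't run this check, first try one eighth, one quarter, one half and one times the MIC, which is 1, 2, 4 and 8 µg/mL for an MIC of 8 µg/mL. Inspect every compound's curve, and don't treat a peak as saturation. Report falling points but exclude them from binding fits, and rank compounds on the rising portion at matched molar concentrations.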